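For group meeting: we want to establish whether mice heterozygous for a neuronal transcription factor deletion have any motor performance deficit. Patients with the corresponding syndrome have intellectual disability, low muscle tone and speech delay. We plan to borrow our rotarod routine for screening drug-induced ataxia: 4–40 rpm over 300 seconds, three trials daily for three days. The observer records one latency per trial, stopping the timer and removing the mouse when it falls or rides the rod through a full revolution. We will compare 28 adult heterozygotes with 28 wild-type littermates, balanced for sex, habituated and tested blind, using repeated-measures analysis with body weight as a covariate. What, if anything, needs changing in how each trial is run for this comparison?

Your design already covers sex, background, weight and observer bias, and 28 per group should detect a difference of about three quarters of a standard deviation. Acceleration to 40 rpm limits ceiling effects, and three days of trials help separate initial performance from learning, which matters given the intellectual disability.

That leaves how a deficit becomes a latency. As the rod speeds up, a mouse eventually fails to keep pace, and then either drops or grips the rod and rides around, perhaps resuming walking afterwards. Your rule gives both outcomes the same score. That suits an ataxia screen, where clinging would disguise lost coordination.

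Here, though, you are asking about any motor deficit, and the patients' low muscle tone makes holding on a plausible thing to be affected. Suppose both genotypes lose their footing at 150 seconds, but the heterozygote drops while the wild type clings, recovers and lasts until 200. You would record 150 for each, and removing the wild type would erase the evidence. Your mice may not behave this way, but if they do, no analysis could recover the difference.

Timing only falls would create the opposite problem, because a poorly coordinated mouse that clings well could look normal. Both events are therefore needed, and one trial can supply them.

So change the stopping rule. Note the time of the first full passive revolution, but leave the mouse on and the timer running until it falls or reaches 300 seconds. Specify two outcomes in advance, allowing for both in the statistics: your existing latency to first rotation or fall, and latency to the actual fall. A difference confined to the second would point towards impaired holding on or recovery, which your current routine could miss.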